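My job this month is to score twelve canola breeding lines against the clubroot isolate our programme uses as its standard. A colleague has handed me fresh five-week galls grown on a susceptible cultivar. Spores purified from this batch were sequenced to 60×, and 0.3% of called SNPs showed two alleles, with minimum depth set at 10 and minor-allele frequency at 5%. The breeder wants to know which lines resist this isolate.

Before grinding anything, I should ask whether these galls need a purification step. That matters when a gall holds several genotypes, as field populations often do, because the disease scores then describe a blend. In that case I would raise isolates from individual intact, washed host cells, which establish much more readily than lone spores, and verify each one. A label saying "standard isolate" would not be enough to settle it.

Here, though, this very batch has been sequenced. Coverage exceeds 40×, the filters retain mixed calls, and 0.3% is comfortably within the limit of about 1%. The material is already nearly pure. Isolating again would cost at least five weeks for no useful gain, so an ordinary bulk suspension is right.

1. I will wash the galls, homogenise them in water and filter the slurry through cheesecloth.
2. I will count resting spores in a haemocytometer and dilute to our usual assay concentration, using one suspension throughout.
3. I will give week-old seedlings of all twelve lines the same dose, in replicated, randomised pots. A susceptible cultivar and uninoculated plants will serve as controls.
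4. I will keep the soil moist and the chamber near 20°C for five to six weeks.
5. I will wash the roots and score each from 0, for no galls, to 3, for severe galling.
6. I will calculate the disease index as 100 times the sum of the scores, divided by three times the number of plants.

The run counts only if the susceptible control is heavily galled and the uninoculated plants are clean. I will report each line's index with its variation among replicates, using the programme's existing resistance threshold. The conclusion applies to this isolate, which is what the breeder asked about, and makes no promise about a whole field.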